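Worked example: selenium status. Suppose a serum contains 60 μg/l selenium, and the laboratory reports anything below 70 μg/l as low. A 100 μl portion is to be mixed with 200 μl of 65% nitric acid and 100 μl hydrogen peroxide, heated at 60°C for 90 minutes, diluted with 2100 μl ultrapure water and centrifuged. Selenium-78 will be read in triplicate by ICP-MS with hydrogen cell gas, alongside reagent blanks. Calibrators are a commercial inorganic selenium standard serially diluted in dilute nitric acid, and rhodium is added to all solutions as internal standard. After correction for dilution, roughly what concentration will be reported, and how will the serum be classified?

The digest contains carbon, while the calibrators contain essentially none. Heating at 60°C breaks up serum proteins but leaves much of their carbon in solution, and carbon in the plasma increases the ionisation of selenium. Rhodium is already almost fully ionised, so it does not track this enhancement. Hydrogen removes argon dimer interference and blanks remove background, but neither corrects a change in sensitivity.

Serum contains roughly 40 g/l carbon, so the 25-fold dilution leaves up to about 1.6 g/l. That can raise the selenium signal by tens of percent, probably outweighing any suppression by salts and acid. An increase of only 17% takes 60 μg/l across the cutoff.

The reported value will therefore probably be around 75–100 μg/l, a rough estimate that depends on the instrument, and this low serum is likely to be misclassified as adequate. The triplicates will agree because they share the bias. Use standard additions, or add about 2–3% isopropanol to all solutions after digestion to equalise the enhancement, and verify with a certified serum.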